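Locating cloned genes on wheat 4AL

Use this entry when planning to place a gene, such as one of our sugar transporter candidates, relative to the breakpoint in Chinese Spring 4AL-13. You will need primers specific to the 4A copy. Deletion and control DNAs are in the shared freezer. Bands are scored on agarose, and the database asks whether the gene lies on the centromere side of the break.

1. Run the whole 4AL series with euploid, nulli-4A and arm-specific controls. Line 4AL-13 retains sequence from near the tip, so its band alone cannot establish position, however often repeated.

2. Order the lines using many markers, because published fraction lengths misorder several distal breakpoints.

3. Look for your band in every line broken beyond 4AL-13, because a truly proximal gene survives all the smaller deletions.

4. Enter "proximal" only if 4AL-13 and all those lines have the band. If they conflict, place the gene using the other lines.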